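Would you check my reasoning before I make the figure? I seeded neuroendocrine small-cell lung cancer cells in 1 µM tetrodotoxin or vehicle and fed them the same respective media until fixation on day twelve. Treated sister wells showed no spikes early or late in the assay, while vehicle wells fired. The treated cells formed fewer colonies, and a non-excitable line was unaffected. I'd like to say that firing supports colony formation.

Colonies reflect activity over the whole growth period. If a blocker is removed before that period ends, excitable cells can rebound, turning intended inhibition into stimulation. Your feeds contained tetrodotoxin right up to fixation, and the sister wells confirm silence, so that release never happened.

Go ahead with the usual analysis. Normalise counts to vehicle within each independent experiment, and plot the ratios with confidence intervals beside those of the non-excitable line. Your conclusion that firing supports colony formation holds for these cells in culture.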